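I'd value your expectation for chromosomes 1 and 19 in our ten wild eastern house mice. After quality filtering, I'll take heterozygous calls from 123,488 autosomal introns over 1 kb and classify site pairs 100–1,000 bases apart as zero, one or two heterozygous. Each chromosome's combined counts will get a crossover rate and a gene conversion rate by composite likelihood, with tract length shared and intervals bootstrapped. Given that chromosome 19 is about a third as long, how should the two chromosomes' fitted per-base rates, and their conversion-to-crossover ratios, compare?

Each chromosome pair generally needs at least one crossover to segregate properly, so genetic length shrinks less than physical length does. Chromosome 1 is roughly 195 Mb and 100 cM, and chromosome 19 roughly 60 Mb and 55 cM, giving about 0.5 and 0.9 cM per Mb. Your estimates will be scaled by effective population size, but that should be broadly similar for two autosomes.

Conversions come from the same double-strand breaks as crossovers, and short chromosomes tend to get more breaks per base, so conversion should rise too. It needn't rise quite as much, since a short chromosome may turn a larger share of its breaks into crossovers.

I do wonder about pooling hot and cold introns under one rate. Cold regions keep heterozygosity correlated over longer distances, which can lower the fitted crossover rate and make some of the early decay look like conversion. To overturn your comparison, though, that distortion would have to differ greatly between chromosomes. Both contribute many introns, have hotspots placed by the same machinery, and are fitted over the same distances with one tract length. It bears on the absolute values much more than on the ordering.

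So I expect chromosome 19 to have the higher crossover rate, by roughly 1.5 to 2 times, and probably the higher conversion rate, with wider intervals. The conversion-to-crossover ratios should be broadly similar, with chromosome 19's a little lower if anything.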